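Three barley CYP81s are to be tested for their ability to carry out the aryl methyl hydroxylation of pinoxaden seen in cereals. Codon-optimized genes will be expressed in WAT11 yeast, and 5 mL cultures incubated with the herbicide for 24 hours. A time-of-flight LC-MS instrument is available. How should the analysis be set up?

Begin by noticing that the reaction creates a group that is open to further attack, and that the incubation is long. Given time, a chain of reversible and irreversible steps can carry all of an early product into a later one. Here the primary alcohol exchanges with its aldehyde, while acid formation removes both. A search confined to hydroxylation could therefore yield three false negatives.

How far oxidation goes depends on the substrate. For pinoxaden under these conditions, the leading prediction is the acid, even though yeast can reduce aldehydes.

Allow first for ester hydrolysis, which gives [M+H]+ 317.186. Add 29.974 for the acid (347.160), 13.979 for the aldehyde (331.165) and 15.995 for the alcohol (333.181). Examine the medium for small peaks exceeding those from empty-vector cultures, and verify them by fragmentation. Include chlorotoluron to show that each enzyme functions. Even where it does, repeat any pinoxaden negative in microsomes before recording the enzyme as inactive.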